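A small antibody fragment, selected against a purified receptor, can fail to stain cells carrying that receptor until you add a drug. Such fragments can touch drug and receptor together, and leftover drug may have favoured them during selection. Screen on the bare receptor and you discard them.

Similarly, some plasma antibodies against a sugar site on HIV's envelope are poorly captured by a single envelope subunit, so that site gets too little credit. Perhaps they prefer the assembled envelope, or its natural sugars. In both cases, real binding may be hidden because the target lacks the company it had when the antibody was selected.

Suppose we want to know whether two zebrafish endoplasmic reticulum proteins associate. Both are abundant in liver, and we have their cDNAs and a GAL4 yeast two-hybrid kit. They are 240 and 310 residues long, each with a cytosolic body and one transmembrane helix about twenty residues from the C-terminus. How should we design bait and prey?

The reporters are nuclear, which invites us to clone only the soluble portions. But whenever we detach a part from its surroundings, we risk losing contacts or the positioning that binding needs. Here the cytosolic body is our lone subunit, and the helix and membrane are the missing company. We could reject a true partner. There is no drug to add back, so the context has to be built into the clone.

Tail-anchored plant ER proteins can interact selectively in ordinary GAL4 assays with their anchors on, and deleting an anchor can erase the signal, possibly by removing a binding surface. For fish proteins that is a suspicion, so test it. Clone both through their native stop codons, with GAL4 domains at the N-terminus, each as bait and as prey. Alongside these four primary constructs, make four that stop before the helix. Include empty vectors and an unrelated tail-anchored ER protein, and score histidine and adenine selection. If only intact pairs grow, with clean controls and expressed deletions, the signal needs the anchor region.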